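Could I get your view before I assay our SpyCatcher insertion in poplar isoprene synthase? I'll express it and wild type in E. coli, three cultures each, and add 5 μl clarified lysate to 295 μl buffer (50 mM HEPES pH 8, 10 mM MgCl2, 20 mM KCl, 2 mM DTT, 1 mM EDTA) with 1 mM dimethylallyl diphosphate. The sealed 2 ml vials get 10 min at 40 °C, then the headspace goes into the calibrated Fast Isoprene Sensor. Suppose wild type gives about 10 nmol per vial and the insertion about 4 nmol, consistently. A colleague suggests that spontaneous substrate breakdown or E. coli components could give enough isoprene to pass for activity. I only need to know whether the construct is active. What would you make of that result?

Your colleague's chemistry is real, so it comes down to scale. Dimethylallyl diphosphate can lose diphosphate and give isoprene without an enzyme, helped by acid, heat and divalent metals. Each vial holds about 300 nmol of substrate, so 4 nmol would require about 1.3% to become isoprene in ten minutes. At pH 8 and 40 °C, even with magnesium, breakdown is slow and gives mostly alcohols. I would expect that background to be far below your signal.

The sensor also deserves a thought, because it was developed for air over plants, where isoprene dominates the gases that emit light on reacting with ozone. Other alkenes and volatile sulfur compounds can register, so it relies on those being scarce. Your headspace should meet that condition. DTT is barely volatile, and a lysate compound giving the same response as isoprene would need to be at roughly 0.8 mM in the 5 μl added, and escape completely, to mimic 4 nmol. That is implausible for ordinary clarified lysate.

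Could the host make it enzymatically? E. coli has no dedicated isoprene synthase, and its isomerase, prenyltransferases and phosphatases mainly divert the substrate to other products. Trace side reactions in a sixtyfold diluted lysate are very unlikely to reach 40% of the output of expressed wild-type synthase.

I would read that result as showing that the insertion construct is active. A vial of empty-vector lysate with substrate would put a number on all these backgrounds at once, but I would not expect it to change the conclusion. The 40% describes activity per volume of lysate, so it could reflect less soluble enzyme, slower turnover or both, and you don't need to separate those to answer your question.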